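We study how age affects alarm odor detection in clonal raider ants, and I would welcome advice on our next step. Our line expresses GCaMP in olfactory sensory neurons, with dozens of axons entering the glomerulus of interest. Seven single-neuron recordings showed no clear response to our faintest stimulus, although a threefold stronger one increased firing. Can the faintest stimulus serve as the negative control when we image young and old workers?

Use solvent as your negative control, because that faint stimulus may produce a real signal. Imaging combines dozens of axons in each presentation and can resolve extra activity too slight to emerge from seven recordings, even after averaging.

Measure ΔF/F across the entire labeled glomerulus, average presentations for each ant, and test whether responses surpass solvent and strengthen with dose.

Then compare spike dose-response curves at both ages alongside the images. Synaptic changes or inhibition can alter terminal calcium independently of firing, so fluorescence alone cannot establish that receptor sensitivity changes with age.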